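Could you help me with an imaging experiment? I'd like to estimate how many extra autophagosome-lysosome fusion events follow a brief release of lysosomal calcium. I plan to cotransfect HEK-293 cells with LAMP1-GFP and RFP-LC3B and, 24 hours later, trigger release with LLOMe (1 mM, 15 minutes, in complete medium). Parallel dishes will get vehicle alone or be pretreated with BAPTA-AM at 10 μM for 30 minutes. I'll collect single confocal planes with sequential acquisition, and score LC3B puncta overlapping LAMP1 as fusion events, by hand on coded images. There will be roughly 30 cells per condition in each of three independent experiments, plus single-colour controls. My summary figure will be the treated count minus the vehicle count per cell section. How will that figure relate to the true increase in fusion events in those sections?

The detail that matters is how LLOMe releases calcium. It is polymerised inside lysosomes by cathepsin C and permeabilises their membranes, and at 1 mM it does so within minutes. The resulting loss of the proton gradient recruits the LC3 conjugation machinery, which attaches LC3B directly to the lysosomal membrane. Badly damaged lysosomes also begin to attract phagophores for lysophagy. Both processes put RFP-LC3B on LAMP1-positive structures without any fusion.

This is unlikely to be a small background. Many lysosomes in each cell can be affected within your 15 minutes, while relatively few new autophagosomes could form and fuse in that time. It also occurs in the treated dishes and hardly at all with vehicle, so subtraction leaves it in. Your figure will therefore overestimate the increase in fusion, probably substantially, and could be strongly positive even if fusion does not increase at all.

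Coding and single-colour controls cannot help, because the overlap is real. A reduction with BAPTA-AM would not settle it either, since calcium also influences the response to membrane damage.

I would count fusion directly by live imaging, following pre-existing LC3B-positive, LAMP1-negative vesicles as they merge with lysosomes and acquire a preloaded luminal dextran. Run FIP200-knockout cells alongside, as they lack conventional autophagosomes but retain direct LC3B conjugation. A TRPML1 agonist such as ML-SA1 is a gentler trigger, but it can also drive direct conjugation and needs the same control.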